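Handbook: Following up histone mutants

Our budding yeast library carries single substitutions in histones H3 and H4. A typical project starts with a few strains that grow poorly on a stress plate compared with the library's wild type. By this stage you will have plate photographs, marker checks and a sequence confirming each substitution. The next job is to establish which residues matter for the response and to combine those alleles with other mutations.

Remake each mutation in a fresh haploid before assigning it a phenotype. Library stocks can carry secondary mutations or become diploid while keeping their markers and mating normally. Your checks so far detect neither change, and more plates only retest the same stock.

1. **Check ploidy before any cross.** Measure DNA content by flow cytometry beside known haploids and diploids, or dissect a pilot cross to wild type beside a control cross. Rebuild if the stock looks diploid or spores die widely regardless of genotype. A diploid mated to a haploid gives a triploid, whose dead spores can resemble synthetic lethality.
2. **Use a plasmid for an early look.** Put the mutant plasmid into a haploid lacking both H3-H4 loci, then remove the covering wild-type plasmid. A negative result is inconclusive because extra copies can alter the phenotype.
3. **Integrate for crosses and conclusions.** This step matters most, since even strong phenotypes can disappear or worsen. Transform the marked cassette into a haploid with one H3-H4 locus replaced by a different marker and the other intact. Select the incoming marker, screen for loss of the resident one, and confirm by flanking PCR and sequencing. Cross in the second locus deletion and any other mutations.
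4. **Make the wild type identically.** This keeps construction differences out of the comparison. Check ploidy, freeze promptly, and test several independent isolates with and without stress to reveal general growth defects.
5. **Require recurrence and segregation with the allele.** Until you have both, record only that the library strain shows the phenotype.

Skip rebuilding if the strain has already passed these tests. Evidence on how often stocks mislead is thin, and phenotypes can reproduce perfectly well. A discrepancy could reflect dosage, background or acquired mutations, so it proves neither a library error nor a ploidy change.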